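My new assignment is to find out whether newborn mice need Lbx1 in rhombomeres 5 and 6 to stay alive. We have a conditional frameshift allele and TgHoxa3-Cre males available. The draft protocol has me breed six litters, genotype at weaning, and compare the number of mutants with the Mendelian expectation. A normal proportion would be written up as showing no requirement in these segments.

Those mutants will survive, but I cannot draw that conclusion from them. TgHoxa3-Cre leaves some of r6 unrecombined at E11.5, and the dB2 neurons next to the nucleus ambiguus persist. With MafB-Cre, which covers the whole segment, the same allele leaves no recognizable group there and pups die within about two hours. Waiting until weaning would hide how they died. I will switch to MafB-Cre, verify its boundaries with a reporter and Hoxb4 staining at E11.5, and observe every litter from the moment of delivery.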